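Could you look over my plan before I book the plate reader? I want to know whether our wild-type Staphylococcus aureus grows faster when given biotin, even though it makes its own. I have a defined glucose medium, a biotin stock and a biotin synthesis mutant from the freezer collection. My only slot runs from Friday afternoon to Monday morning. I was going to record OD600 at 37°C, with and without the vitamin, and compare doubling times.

Spend your one run at 30°C. The benefit of supplied biotin depends on temperature and can vanish at the 37°C optimum, because costly synthesis does not necessarily limit growth. At 30°C, supplementation may cut the doubling time by roughly a third.

Treat the medium with streptavidin if it might contain biotin, since a few nanomolar fully supports growth. Wash an overnight culture once and dilute it to OD600 0.0001. Set up wells with no biotin and with 4 nM, using 500 µL each in a shaken 48-well plate. Read every 15 minutes, allowing about 40 hours. Your mutant should grow only in supplemented wells.

For each well, fit ln(blank-corrected OD) against time during exponential growth. The doubling time is ln2/slope, which you should report with the temperature and medium.

Results differ between laboratories, so confirm the effect in your strain. If the mutant behaves properly but the wild-type curves coincide, book a run at another temperature before starving the inoculum or declaring biotin useless.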